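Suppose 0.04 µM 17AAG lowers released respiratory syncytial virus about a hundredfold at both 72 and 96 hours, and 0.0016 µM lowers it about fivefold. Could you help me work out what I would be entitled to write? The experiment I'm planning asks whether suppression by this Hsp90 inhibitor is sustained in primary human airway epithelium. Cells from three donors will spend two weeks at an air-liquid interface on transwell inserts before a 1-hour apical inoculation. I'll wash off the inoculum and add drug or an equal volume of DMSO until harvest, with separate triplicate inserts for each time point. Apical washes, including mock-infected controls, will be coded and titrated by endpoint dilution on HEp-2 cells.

If this result misled you despite clean controls, the likeliest blind spot would be the health of the treated epithelium, since titrating washes cannot distinguish inhibited replication from damaged cells. But a hundredfold loss through general toxicity would require substantial injury or metabolic shutdown. That is unlikely at 40 nM in largely nondividing primary cells, which generally tolerate 17AAG better than tumour lines, and an effect at just 1.6 nM makes it less plausible still. You would need a viability or barrier measurement on treated inserts to add the words "without toxicity".

Drug could also travel in the washes and inhibit infection of the HEp-2 cells. However, even a wash containing the full 40 nM would fall to 0.04 nM at a thousandfold dilution, so carryover could matter only for titres near the detection limit.

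Neither concern is likely to overturn your reading. You could write: "In primary human airway epithelial cultures from three donors, continuous treatment with 17AAG begun after inoculation reduced apical release of infectious RSV in a dose-dependent manner, by about 100-fold at 0.04 µM and fivefold at 0.0016 µM relative to DMSO. Suppression was sustained at 72 and 96 hours." That claim covers continued exposure and does not extend to persistence after withdrawal.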